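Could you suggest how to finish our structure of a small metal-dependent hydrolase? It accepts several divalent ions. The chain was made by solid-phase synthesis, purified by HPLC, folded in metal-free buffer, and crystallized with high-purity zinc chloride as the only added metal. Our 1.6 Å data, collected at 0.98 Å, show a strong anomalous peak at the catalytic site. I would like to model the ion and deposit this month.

The standard approach is to model the metal you added, which can fail when an enzyme carries manganese from its expression host through chelation. Your chain was made chemically and never passed through a cell, so there is no host metal to retain. Go ahead and build zinc using the data you have. Refine with zinc scattering factors and any Zn–O distances near 2.0–2.1 Å. Confirm that its B-factor resembles those of its ligands and that the residual density is flat, adjust the occupancy if necessary, and deposit.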